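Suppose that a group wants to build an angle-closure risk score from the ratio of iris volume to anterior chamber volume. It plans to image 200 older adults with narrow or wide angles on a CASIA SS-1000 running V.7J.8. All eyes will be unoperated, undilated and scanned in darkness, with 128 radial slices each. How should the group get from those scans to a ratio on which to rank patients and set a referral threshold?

A volume built from slices contains only the tissue inside each slice's outline. The 128 slices lie about 1.4 degrees apart, and each crosses the iris twice. If a cross-section has area A and its centroid lies at distance r from the scan axis, geometry gives

iris volume ≈ (π/128) × Σ(A × r),

summed over 256 cross-sections. An omission repeated around the eye therefore accumulates, and area lost at the root counts most because r is largest there.

This software makes just such an omission. Even on clear scans it misses the root on nearly all slices and the pupil margin on roughly half or more. Faint borders behind pigment and a boundary convention unlike a reader's are both candidate explanations, with neither clearly ahead, and liberal hand tracing might contribute some of the difference.

Let I and C be the expert-traced iris and chamber volumes, and let f be the fraction of iris omitted. The automatic chamber reading is about 1.01C, so

automatic ratio ≈ (I/C) × (1 − f)/1.01.

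With f averaging 0.07 to 0.10, the ratio is about 8-11% low. If f were constant, the ranking would survive and the threshold could be rescaled. But f varies widely between eyes, so patients with equal traced ratios can fall on opposite sides of a threshold. No single offset or multiplier removes that scatter.

The areas themselves must therefore be repaired.

1. Inspect each slice in the built-in editor.
2. Draw the iris out to the ciliary body junction and in to the pupil margin.
3. Relocate the angle recess to the angle's apex.
4. Correct the posterior iris and anterior lens surfaces where needed.
5. Recompute both volumes, optionally after a second reader's review, and divide I by C.

The group should fit its score and choose its threshold on these corrected ratios.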